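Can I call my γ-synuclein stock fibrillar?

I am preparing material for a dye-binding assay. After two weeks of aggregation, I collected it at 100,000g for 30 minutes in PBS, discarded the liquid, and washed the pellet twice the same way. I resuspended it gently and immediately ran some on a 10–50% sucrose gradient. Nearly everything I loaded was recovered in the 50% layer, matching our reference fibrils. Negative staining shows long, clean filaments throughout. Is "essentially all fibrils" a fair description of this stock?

A band in 50% sucrose forms when particles sediment far enough during the run to cross all the lighter layers. Fibrils do this, and so can dense synuclein oligomers. When someone loads a complete aggregation reaction, that band can therefore contain both, and micrographs cannot say how its mass is divided. They would need to pellet and quantify the fibrils in plain buffer first, then put the supernatant on the gradient to resolve monomer and oligomers.

Your stock, however, consists of material that pelleted three times in PBS at 100,000g for 30 minutes. Oligomers that stay suspended under those conditions left with the discarded liquid. Your images also show that the pellet is filamentous, and your good recovery means that no substantial population went missing on the gradient.

So yes, read the band in the ordinary way, describe the stock as essentially all fibrils, and proceed with the binding assay. You need no further separation. Just attach that description to the washed stock, since it does not give the fibril yield of the original reaction.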